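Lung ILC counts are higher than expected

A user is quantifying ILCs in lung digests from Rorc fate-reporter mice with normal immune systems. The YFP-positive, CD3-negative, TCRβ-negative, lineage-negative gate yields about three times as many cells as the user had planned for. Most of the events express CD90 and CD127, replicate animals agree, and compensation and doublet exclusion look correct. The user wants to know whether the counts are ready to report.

The likely cause is YFP-labelled T cells that have lowered their surface receptor. They can account for roughly 40–80% of such gates, and neither CD90, CD127 nor agreement between animals exposes them. That range is thinly supported, so check your own samples. Stain fresh digests with CD5 on a dedicated detector, and draw the threshold from a fluorescence-minus-one tube and the lung's own T cells. Count only the CD5-negative events as ILCs, and show that plot. If restaining is impossible, name the population by its markers and state that it may contain many T cells.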